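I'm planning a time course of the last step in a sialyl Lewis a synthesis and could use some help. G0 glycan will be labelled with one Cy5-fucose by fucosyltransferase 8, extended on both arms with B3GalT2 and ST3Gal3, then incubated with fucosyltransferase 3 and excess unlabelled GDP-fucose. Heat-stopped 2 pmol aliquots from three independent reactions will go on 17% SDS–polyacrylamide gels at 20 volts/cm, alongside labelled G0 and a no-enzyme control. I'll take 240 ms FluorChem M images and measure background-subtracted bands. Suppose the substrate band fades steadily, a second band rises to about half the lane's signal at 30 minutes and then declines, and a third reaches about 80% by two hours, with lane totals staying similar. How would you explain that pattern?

B3GalT2 and ST3Gal3 build a sialylated type 1 chain on each arm, giving fucosyltransferase 3 two GlcNAc residues to which it can add α1,4-fucose. Three species are therefore expected, carrying zero, one or two sialyl Lewis a units. The two singly modified isomers would probably run together.

If the arms react independently at similar rates and a fraction p has been modified, the three bands have shares of (1−p)², 2p(1−p) and p². The intermediate peaks at 50% when half the arms have reacted. Placing that point at 30 minutes predicts roughly 88% doubly modified product at two hours under first-order kinetics. A value of 80% is close, and a slightly slower second arm or mild loss of enzyme activity would cover the gap.

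Fluorescence could mislead if it were not proportional to amount. However, every molecule carries one core Cy5 and the added fucoses are unlabelled, so brightness per molecule should barely change. Two picomoles spread through a gel band is far too dilute for appreciable self-quenching. Detector saturation severe enough to distort the fractions would make lane totals rise when the signal spreads over three bands and fall when it gathers into one. The steady totals argue against that, and also against substantial loss of labelled material.

The pattern is best explained by sequential fucosylation of the two arms. The fading band is the sialylated substrate, the transient band carries one sialyl Lewis a, and the third carries two. At two hours, about 80% of the labelled glycan is the doubly modified product, with most of the remainder expected to be singly modified. The gel does not show which arm reacts first.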